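Dear student,

When does a stain stop meaning what its label says? People converting rat fat stromal cells into myelin-forming cells find that the starting cells already carry several myelin markers. Another marker, O4, appears after only partial conversion, so incomplete recipes score too well. A marker's reputation covers only the cells against which it was tested.

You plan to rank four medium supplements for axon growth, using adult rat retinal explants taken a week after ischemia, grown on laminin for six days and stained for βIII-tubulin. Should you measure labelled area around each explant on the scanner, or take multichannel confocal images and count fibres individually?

Your first option also lets one label decide the ranking in an altered tissue. Any other cell that acquires the label then adds to the score. Your supplements correspond to the recipes, βIII-tubulin to O4, and glia to the half-converted cells. A supplement that merely encouraged glia to spread could come first.

Take the confocal route. After ischemia, more Müller cells and astrocytes leave the explant, and some express βIII-tubulin, so area can grow without any extra axons. Inspecting shapes won't suffice, because long glial processes can resemble fibres. Co-stain for the glial protein GFAP and for nuclei. With the supplements coded, count thin, continuous, tubulin-positive, GFAP-negative fibres crossing a line 200 µm from the edge. Give each supplement its own set of retinas, average five to eight explants per retina, and rank on those counts.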